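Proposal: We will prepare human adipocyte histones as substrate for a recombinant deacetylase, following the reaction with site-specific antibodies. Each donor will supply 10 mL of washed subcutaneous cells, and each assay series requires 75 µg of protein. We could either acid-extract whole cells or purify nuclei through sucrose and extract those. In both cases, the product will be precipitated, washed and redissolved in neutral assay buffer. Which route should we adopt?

Review: Readers may fear that residual acid will inhibit the enzyme, but the washing and neutral buffer answer that. The real difference is that one route inserts an intermediate purification where material is already tight. An added stage can only lose target, so it has to be justified by purity that the experiment needs and cannot get otherwise.

Purifying nuclei has a weak claim here. Your antibodies supply the specificity, acid precipitates most nonbasic proteins, and fat can be skimmed off later. Its cost in adipocytes, however, can be half to two thirds of the yield, which would leave assay series incomplete. This is an empirical figure with no known explanation and a narrow basis, and a better nuclear protocol might reduce it. Even so, direct extraction recovers essentially all H3 and at least 70% of H2B, so there is little room to beat it.

Please adopt the first route, and specify it as follows. Homogenize drained cells immediately in 0.33 M sulfuric acid with five Dounce strokes, starting with one packed-cell volume. Remove the oil after 10 minutes at 250 × g. Retain both pellet and aqueous phase, since either may hold histones, and rotate them together for 2 hours at 4°C. Clear for an hour at 100,000 × g and precipitate with 25% trichloroacetic acid. You can expect 80–140 µg at roughly 60–70% histone, enough for one series per donor.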